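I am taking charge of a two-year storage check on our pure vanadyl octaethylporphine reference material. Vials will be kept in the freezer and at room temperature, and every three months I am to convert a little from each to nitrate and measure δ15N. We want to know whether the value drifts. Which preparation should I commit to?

Each point on my chart will be a mixture of nitrate from the pigment and nitrate from reagents and solvents. A changing blank could therefore look like aging. The conventional 6 h irradiation adds solvent carrying some 0.13 nmol N per mL, and I'd be using different solvent lots over two years.

I can avoid that contribution, because 0.05 M K2S2O8 in 0.5 M NaOH oxidizes nearly all of this compound's nitrogen to nitrate with no UV. On each date I'll dry the same small load under high-purity N2 and add fresh reagent made with recrystallized persulfate. I'll try 55 min at 120°C and confirm recovery before fixing the cycle. Full procedural blanks will let me correct both yield and δ15N every time.

If anyone adds an algal extract or a second pigment to the program, it gets UV in dichloromethane until its own irradiated and unirradiated portions agree on both measures. For this reference material, I'm writing direct digestion into the schedule from month zero.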